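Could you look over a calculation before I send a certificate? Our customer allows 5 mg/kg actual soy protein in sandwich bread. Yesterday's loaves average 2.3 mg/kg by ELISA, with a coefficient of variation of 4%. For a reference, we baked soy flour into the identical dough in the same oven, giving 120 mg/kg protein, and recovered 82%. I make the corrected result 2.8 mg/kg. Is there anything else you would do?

Your 82% describes bread with 24 times the permitted soy. Near the limit, baked foods can give roughly half their high-level recovery while still showing excellent precision. Your loaves fail at any recovery below 2.3/5 = 46%, so the certificate should wait. Evidence for this drop is thin and may not carry over to soy, but you can test it directly.

1. Dilute soy flour into wheat flour, and use this premix to bake loaves at about 2.5, 5, 10 and 25 mg/kg, plus a blank.
2. Divide the soy protein added by each cooled loaf's weight to get its true level.
3. Assay several extracts of each together with yesterday's bread, and see whether reading divided by true level changes.
4. If it does, take the references reading just below and above your sample, y1 and y2, with contents c1 and c2. Report c1 + (y − y1)(c2 − c1)/(y2 − y1) for sample reading y. Do not extrapolate downward.
5. Bake an independent 5 mg/kg loaf. Certify only if your bread reads below it by more than the measurement uncertainty.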